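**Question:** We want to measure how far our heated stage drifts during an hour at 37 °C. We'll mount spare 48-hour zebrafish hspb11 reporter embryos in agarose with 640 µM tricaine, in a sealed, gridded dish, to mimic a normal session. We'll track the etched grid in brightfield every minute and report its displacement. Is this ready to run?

**Best answer:** Evaporation is the usual worry, but your dish is sealed.

More interesting is that an imaging aid will act on living specimens during a stimulus, which can quietly cancel their response. Certain fluorescent markers, for instance, nearly eliminate the early skin ridges that researchers want to score in lin-42 mutant worms. In your fish, mild heat appears to induce hspb11 fluorescence through muscle activity, and tricaine during heating prevents that induction. Anyone measuring it must save the anaesthetic for readout.

To mislead you, however, the lost response would have to feed into your result. You are measuring the position of a grid, which moves the same distance whether or not the embryos brighten. Keep the tricaine and run it as written.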